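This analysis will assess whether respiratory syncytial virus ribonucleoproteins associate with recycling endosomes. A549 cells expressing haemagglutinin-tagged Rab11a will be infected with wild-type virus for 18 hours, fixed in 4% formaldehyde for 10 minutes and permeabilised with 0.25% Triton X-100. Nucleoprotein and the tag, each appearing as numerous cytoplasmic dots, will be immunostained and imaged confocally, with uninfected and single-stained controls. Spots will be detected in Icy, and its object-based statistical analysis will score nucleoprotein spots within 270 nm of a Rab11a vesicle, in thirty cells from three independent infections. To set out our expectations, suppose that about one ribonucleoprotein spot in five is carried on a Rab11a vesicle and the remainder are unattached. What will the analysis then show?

The concern I would examine first is chance proximity among so many dots. A 270 nm radius covers about 0.23 square micrometres, so at an illustrative 0.2–0.5 vesicles per square micrometre, roughly 5–10% of unattached spots would have a neighbour by accident. That matters for a raw count, but Icy's object-based statistics compare the observed distances with those expected from the spot densities. Crowding would have to cover most of the cytoplasm to swamp a true 20% association, and you would then struggle to resolve separate dots. Do use a cytoplasmic mask that excludes the nucleus, since including empty space understates chance overlap. Shared perinuclear crowding can add a little, which you can check in peripheral regions.

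The handling is unlikely to change the picture. Triton removes membrane lipids, but the preceding formaldehyde should crosslink Rab11a and nucleoprotein in place, and any fixation shift should be small beside 270 nm. The antibodies add only a few tens of nanometres. Tagged Rab11a can enlarge endosomes when strongly expressed, so favour moderate expressers, and exclude large nucleoprotein inclusion bodies from spot detection.

You should therefore see a statistically significant, partial association. Raw proximity will probably be around a quarter of nucleoprotein spots, and the chance-corrected estimate should be near one in five, perhaps slightly lower if dim vesicles are missed. Most spots will be scored as unattached. That would correctly support association of a subset of ribonucleoproteins with Rab11a recycling endosomes.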